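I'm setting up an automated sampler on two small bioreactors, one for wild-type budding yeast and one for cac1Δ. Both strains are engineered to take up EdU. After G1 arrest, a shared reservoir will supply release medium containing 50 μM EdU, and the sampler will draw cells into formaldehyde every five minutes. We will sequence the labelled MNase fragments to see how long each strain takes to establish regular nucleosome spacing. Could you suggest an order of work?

Give the first reactor runs to checking replication. A shared reservoir guarantees the same dose, but the strains may respond very differently. In cac1Δ, EdU that wild type tolerates may switch on the checkpoint and derail S phase. The evidence is only qualitative, but you would risk recording label stress as slow nucleosome assembly.

Run four releases, covering each strain with and without 50 μM EdU for the full planned exposure. Collect samples for DNA content by flow cytometry and, if possible, for a Rad53 phosphorylation blot. The unlabelled mutant should roughly keep pace with wild type.

If the mutant is just as late without EdU, sort out the strain or the arrest before continuing. If EdU slows either strain or induces Rad53 phosphorylation, try less exposure and repeat the comparison.

Your fallback is density labelling in both vessels:

1. Grow the cells at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
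2. Hold them in alpha factor for 90 minutes in that heavy medium, followed by 60 minutes in light medium.
3. Release into light medium with the reactors at 23°C, and sample into formaldehyde.
4. Treat with MNase, purify the DNA and load it in CsCl at 1.4 g per gram of buffer.
5. Centrifuge at 65,000 rpm for 50 hours, then 50,000 for 18 hours, then 28,000 for 3.5 hours.
6. Sequence the heavy-light DNA, which has replicated, and compare it with the unreplicated heavy-heavy DNA from that digest. Verify spacing against dinucleosome lengths.

This gives roughly a third of the enrichment you would get with EdU, and it misses the youngest chromatin however fast your sampler runs. So if you find an EdU exposure that leaves both strains replicating normally, use it in the reservoir. Otherwise, order heavy medium for both reactors.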